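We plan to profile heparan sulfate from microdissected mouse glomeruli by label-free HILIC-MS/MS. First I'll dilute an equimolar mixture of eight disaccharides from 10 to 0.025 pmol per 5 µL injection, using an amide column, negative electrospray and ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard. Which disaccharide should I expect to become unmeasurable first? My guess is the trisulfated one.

One ingredient of your series never gets diluted, and it is nearly the same molecule as something you want to measure. When a constant ingredient contributes even slightly to an analyte's signal, the response stops following the analyte downwards and levels off. A perfectly stable compound can then have the worst working range.

Your constant is the internal standard, at roughly 0.17 pmol per injection, and its near twin is ΔUA,2S-GlcNAc,6S, one CH₂ lighter. Background there would inflate the low points, and make your smallest glomerular samples look enriched in that disaccharide.

So I would expect ΔUA,2S-GlcNAc,6S to fail first, with its floor set by the standard. It can need around 0.25 pmol while the rest, including the fragile trisulfated species, remain measurable at a tenth of that. An N-acetyl impurity is probably responsible, but this is unconfirmed, and your lot and instrument may give a different figure.

Start the sequence with solvent blanks and several blanks holding only internal standard, and inspect every transition. Then try different spike levels to see whether any background follows them. Keep the lowest that integrates precisely, use it in every vial, and put several calibrants between 0.025 and 0.25 pmol. Look for a plateau or positive intercept before subtracting any blank.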